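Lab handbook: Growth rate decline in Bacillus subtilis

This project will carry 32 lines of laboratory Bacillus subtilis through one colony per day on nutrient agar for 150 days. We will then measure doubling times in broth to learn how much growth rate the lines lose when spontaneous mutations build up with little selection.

1. Found every line from one colony and freeze that ancestor, so that all share a baseline.
2. Mark each plate before spreading and take the colony nearest the mark, so that appearance cannot guide you.
3. Harvest at 24 hours every time. In E. coli, between 8 and 24 hours, older colonies give greater average growth rate losses per transfer.
4. Collect the entire colony in PBS and mix well. This step matters most. In E. coli passaged for months on LB agar, center picking yields slower-growing, more stress-tolerant lines than edge picking, although each colony starts from one cell. The effect is untested in Bacillus, so we control position without assuming the same outcome. A mixture supplies cells in proportion to their abundance, whereas a toothpick samples one region.
5. Dilute the mixture and spread it for single colonies, which provide the next bottleneck.
6. Every 50 transfers, freeze stocks in 25% glycerol at −80 °C so that earlier stages can be revived. Take both the stock and the next day's inoculum from the mixed suspension.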